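A glycosylase assay is meant to measure how well a cell extract removes damaged bases from DNA. When substrate is scarce, active extracts can look nearly inert while pure enzyme standards work, probably because other proteins in the extract occupy the DNA.

A fluorescent bacterial sensor is meant to detect compounds that puncture membranes. The acidic culture liquid containing those compounds can flatten its fluorescence peaks, for reasons unknown, and make the result unreliable. Both methods are undermined by something delivered along with the target.

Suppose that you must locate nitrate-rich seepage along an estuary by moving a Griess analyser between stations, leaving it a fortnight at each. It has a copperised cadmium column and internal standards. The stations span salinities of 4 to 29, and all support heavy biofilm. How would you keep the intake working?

Ask what an antifouling measure would deliver along with the nitrate. For the popular choice, copper, the parts line up as follows.

| Target | Accompanying material | What fails |
|---|---|---|
| Repair enzyme | Probably DNA-binding proteins | Base removal |
| Antimicrobial | Acidic culture liquid | Fluorescence |
| Nitrate | Leached copper | Dye formation |

Seepage could therefore be overlooked, especially at saltier stations. A copper intake can cut readings by 20–90%, apparently because thiols and chloride hold the metal as Cu(I), which degrades the diazonium intermediate. Copper on the column should remain metallic and is no evidence of safety.

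Unlike the other two interferences, this one can simply be left out. Use a 0.45 µm polyethersulfone filter with a plastic holder and guard, and replace it regularly. Test any copper part against plastic in fresh site water across the salinity range, and with nitrate in artificial seawater containing 8 mg/L of the thiol glutathione, because ordinary standards won't reveal the loss.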